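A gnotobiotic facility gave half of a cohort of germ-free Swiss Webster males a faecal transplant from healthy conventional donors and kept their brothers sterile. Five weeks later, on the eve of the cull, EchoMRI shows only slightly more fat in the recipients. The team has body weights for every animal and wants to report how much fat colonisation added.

Taking the small gap at face value would probably understate the gain. Colonisation shrinks the caecum from around 3 g towards 0.5 g, and the scanner appears to register some caecal contents as fat. It follows that

observed gain = true gain − false fat lost as the caecum shrank.

If a mouse gained 0.8 g of tissue fat while losing 0.6 g of false signal, only 0.2 g would show. The false signal is too erratic to add back, and it survives any adjustment of body weight. Nor do caecum-free rescans recover the truth, since removal can itself increase readings in normally colonised mice.

Dissected pads escape this term, so base the answer on them:

1. Have one person weigh each animal, then excise and weigh its full caecum, hiding the clue to treatment.
2. Have a blinded dissector weigh the inguinal white, visceral white and interscapular brown pads within set anatomical limits.
3. Fit pad mass = intercept + transplant effect + slope × caecum-free body mass.

Report gains per pad, since pads omit some body fat. The artefact is not widely characterised, so check whether sterile mice scan higher or scatter more at equal total pad weight.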